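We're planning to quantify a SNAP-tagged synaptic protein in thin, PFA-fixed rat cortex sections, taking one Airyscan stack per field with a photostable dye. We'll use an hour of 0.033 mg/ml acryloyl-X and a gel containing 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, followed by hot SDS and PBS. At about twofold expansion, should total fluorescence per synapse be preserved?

Bleaching is the usual concern, but it should be minor with a stable dye and a single stack. I'd focus on the harsh wash between labelling and counting, since a reporter is only as secure as the weakest link in its attachment. Your dye reaches the gel solely through protein, so I suspect SDS could carry some off, making expression look lower than it is.

HaloTag-labelled mouse brain can double in this gel without softening, and doesn't overexpand in water. That needs confirming for your tag and tissue, especially as labs disagree about cracking even in mouse.

Try one section without SDS or heat treatment after gelation, giving it three 1-hour washes in pure water instead of PBS. Image it before and after. If landmark distances double, the tissue is undamaged, and background-subtracted totals agree over matched regions, expand the rest that way.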